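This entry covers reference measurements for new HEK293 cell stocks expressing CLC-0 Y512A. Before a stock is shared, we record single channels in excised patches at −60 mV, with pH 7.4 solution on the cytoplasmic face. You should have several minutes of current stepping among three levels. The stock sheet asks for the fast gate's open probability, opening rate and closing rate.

1. Examine a 5 Hz filtered copy, because Y512A still inactivates often and heavy filtering exposes this. Idealize at 100 Hz to preserve fast gating.
2. Fit the initial line of the semilogarithmic zero-current survival plot for τ₀. Judging gaps visually misses slow closures below 200 ms, which reduce apparent open probability and opening rate.
3. Discard all zero-current events above 5τ₀, usually about 50 ms, with their time and flanking transitions. This is the essential step, and it sacrifices only about 4% of fast zero-current time.
4. Use the retained level times T and transition counts N to obtain Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁). These account for both pores.
5. Confirm that α approximates N₁₂/T₁, since very brief inactivation escapes any cutoff. If it does not, model inactivated states explicitly.
6. Log the excluded time and the results for cutoffs from 4τ₀ to 10τ₀, because 50 ms is only a convention.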